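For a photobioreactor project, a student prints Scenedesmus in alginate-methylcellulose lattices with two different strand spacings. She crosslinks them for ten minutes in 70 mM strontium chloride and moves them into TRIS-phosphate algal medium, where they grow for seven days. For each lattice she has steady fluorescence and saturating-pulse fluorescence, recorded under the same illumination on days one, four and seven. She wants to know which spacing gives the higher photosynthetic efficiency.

Fluorescence can reflect delayed handling damage when printed Scenedesmus passes directly from strontium into RPMI-based medium. That route calls for five minutes in algal medium in between. These lattices went into algal medium and stayed there, so they need no separate soak, and the standard calculation applies.

Light absorbed by photosystem II is used in photochemistry, lost as heat or emitted as fluorescence. Call the respective rate constants p, h and f, and let C combine absorbed measuring light and instrument gain. Steady fluorescence is then

F = Cf/(f + h + p).

A saturating pulse briefly closes the reaction centers, taking p to zero while leaving h essentially unchanged:

Fm′ = Cf/(f + h).

The fraction used in photochemistry follows:

Y(II) = p/(f + h + p) = 1 − F/Fm′ = (Fm′ − F)/Fm′.

Because C cancels, a lattice does not score higher merely by being brighter. She should calculate Y(II) for every lattice and compare the spacings on each day, treating each lattice as one replicate.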